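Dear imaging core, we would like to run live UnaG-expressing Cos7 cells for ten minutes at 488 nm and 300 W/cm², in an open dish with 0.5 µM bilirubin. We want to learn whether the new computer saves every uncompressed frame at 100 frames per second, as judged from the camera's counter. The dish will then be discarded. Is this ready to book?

Your plan resembles a localization experiment in aerated medium, where intense light and oxygen together spoil the data. UnaG switches off about five times faster than it does with an oxygen scavenger, many flashes become undetectable, and cells freeze, probably from reactive oxygen species. For imaging cell dynamics, we would add glucose oxidase and catalase alongside the bilirubin.

Your cells may well dim and freeze, but that only matters to an answer drawn from the pictures. An uncompressed frame occupies the same space whatever it shows, and the counter advances regardless. Please book the session with your present medium, run the full ten minutes, and look for gaps in the saved frame numbers.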